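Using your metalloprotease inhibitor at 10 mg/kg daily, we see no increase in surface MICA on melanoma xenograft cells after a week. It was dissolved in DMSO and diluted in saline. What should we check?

I'd suspect inadequate exposure first. Many metalloprotease inhibitors precipitate when DMSO stocks meet saline, and many clear within hours, so shedding may resume between daily doses. I'd check these in order:

1. Check the formulation. Prepare a dose as usual, let it stand, spin it and look for a pellet, ideally measuring drug in the supernatant. A common alternative is 10% DMSO, 40% PEG300, 5% Tween 80 and 45% saline, mixed fresh in that order. Confirm solubility and tolerability for your compound.

2. Check the timing. Collect plasma and tumour about 2, 8 and 24 hours after dosing, with three mice per time point, and compare unbound drug levels with cellular potency. If cover is brief, dose twice daily or use a minipump.

3. Check the staining. Digestion can strip MICA, so put cultured cells through your protocol alongside undigested ones, and avoid trypsin. Gate on live human cells, and keep inhibitor in the buffers for all groups to limit shedding during processing.

4. Check that this line responds. Treat it for 24 hours with a dose range, then measure surface and soluble MICA. Confirm that the compound covers ADAM10 and ADAM17, since an MMP-selective inhibitor may miss the relevant enzymes. Check the genotype too, because the common MICA*008 allele is GPI-anchored and largely released in exosomes, making it less responsive.

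The quickest start is the spin test and culture experiment, which need no mice. Then measure soluble human MICA in any banked plasma, adjusting for tumour burden. Mice have no MICA, so it all comes from the graft. A fall suggests the drug is working and that the surface gain is being lost to internalisation or processing.

If exposure is good but neither readout moves, try a line with confirmed protease-dependent shedding, or an antibody against the MICA alpha 3 domain that blocks cleavage, such as 7C6.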